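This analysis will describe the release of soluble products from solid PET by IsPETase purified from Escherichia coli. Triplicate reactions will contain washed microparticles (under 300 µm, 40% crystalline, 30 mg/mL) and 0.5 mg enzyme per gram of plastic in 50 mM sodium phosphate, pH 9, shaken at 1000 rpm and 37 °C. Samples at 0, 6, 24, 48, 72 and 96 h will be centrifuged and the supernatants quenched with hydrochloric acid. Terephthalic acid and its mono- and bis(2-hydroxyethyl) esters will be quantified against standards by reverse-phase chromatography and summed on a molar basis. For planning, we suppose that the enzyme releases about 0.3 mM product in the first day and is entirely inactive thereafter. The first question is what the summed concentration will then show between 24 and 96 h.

I start by picturing an ester bond in a particle after the enzyme has died. It faces three more days of warm, mildly alkaline buffer, so could hydroxide keep releasing product? The suspension holds about 156 mM of repeat units, and adding a noticeable 0.1 mM would take only about 0.06% of them. But nearly all those bonds are buried in crystalline or glassy polymer, far below its glass transition. Hydroxide is only around 10 to 25 µM, and the weakly buffered pH will drift downward as acid forms. Washing has also removed much of the readily leached material. I would expect a background of roughly micromolar to a few tens of micromolar, too little to resemble continued digestion. An enzyme-free reaction would measure it.

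Next I follow a molecule already in solution. Its esters are much more exposed, so the bis ester can slowly become the mono ester, and then terephthalate. Each step preserves one aromatic ring, and all three compounds are counted, so the molar sum is unchanged. Small amounts of dissolved oligomer could feed into the sum, but their poor solubility limits that reservoir.

Finally, the molecule meets hydrochloric acid and waits for injection. Terephthalic acid dissolves to only roughly 0.1 mM in acidic water, so later samples richer in it could lose some. With just 0.3 mM shared among the products, any supersaturation should be modest, and I would not expect much loss with prompt analysis or dilution into some organic solvent. Long cold storage of acidified samples is worth avoiding.

I therefore expect a plateau at about 0.3 mM from 24 to 96 h, with at most a slight upward drift. The composition may shift towards terephthalic acid, but that shift would not indicate surviving enzyme.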